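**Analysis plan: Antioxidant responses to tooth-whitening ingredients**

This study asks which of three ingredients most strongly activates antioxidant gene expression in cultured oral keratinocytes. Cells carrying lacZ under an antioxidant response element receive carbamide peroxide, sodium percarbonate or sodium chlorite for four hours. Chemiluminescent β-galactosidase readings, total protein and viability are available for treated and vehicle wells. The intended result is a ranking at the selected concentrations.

**Primary outcome.** The ranking will rest on mRNA. These oxidants may reduce reporter activity by differing amounts even in viable cells, and normalizing to protein or vehicle would leave that bias intact.

We will collect matched RNA and lysate from at least three independent cultures. Quantitative RT-PCR will measure lacZ, the native target NQO1 and a reference verified as stable, with controls omitting reverse transcriptase. Given near-perfect efficiency, induction will equal 2^(ΔCt vehicle − ΔCt treated), with ΔCt defined as target minus reference Ct.

**Eligibility of enzyme data.** Because we lack evidence that these concentrations spare the reporter, each will undergo two checks. Untreated reporter lysate will receive ingredient or vehicle for four hours without reductant, alongside ingredient-only blanks. Cells expressing lacZ constitutively will receive identical exposures, and their activity will be compared with their lacZ mRNA. A loss exceeding replicate scatter in either check will disqualify that concentration's luminescence as a measure of induction.

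**Reporting.** Both readouts will be shown, with mRNA settling disagreements. Lysate losses will not serve as correction factors, because intracellular exposure differs.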